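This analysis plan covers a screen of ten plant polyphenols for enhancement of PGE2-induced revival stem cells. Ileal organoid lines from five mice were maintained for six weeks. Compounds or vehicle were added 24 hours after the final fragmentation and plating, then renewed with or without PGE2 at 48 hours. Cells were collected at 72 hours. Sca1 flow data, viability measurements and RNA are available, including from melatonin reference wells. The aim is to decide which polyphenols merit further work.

The central step is to estimate, within each mouse line, how far each combination exceeds the sum of its separate effects. Using Sca1+ percentages, we will calculate:

Interaction = (combination − PGE2 alone) − (polyphenol alone − vehicle).

Comparing the combination with PGE2 alone would also credit compounds that simply raise Sca1 independently.

Negatives in this assay can mislead when dosing begins around Day 3 or later. The YAP activity that follows plating is then declining, and compounds that sustain it may show nothing although PGE2 still works. Here, treatment began 24 hours after fragmentation, within the active period. The six weeks of maintenance do not alter this, because the relevant age is counted from the latest plating. We will therefore interpret positives and negatives in the standard way, with no additional timing experiment.

1. We will gate live single cells and apply a common Sca1 threshold within each run, with treatment labels hidden.
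2. We will average technical wells, leaving one value per condition for each mouse.
3. We will verify that PGE2 raised Sca1 without saturating the response and that melatonin produced a positive interaction. Runs that fail these checks will be reported as uninformative.
4. We will present each polyphenol's five interactions, their mean and a 95% confidence interval. One-sample t tests against zero will receive a Holm correction across the ten compounds.
5. We will examine the dead cell fraction for toxicity. Reduced budding will not count as death, since it can reflect reversible quiescence.
6. We will measure Clu in the stored RNA for compounds with reproducibly positive interactions and advance those it confirms.

Compounds whose intervals lie closely around zero will be reported as showing no enhancement at the tested concentration with Day 1 addition, and will be set aside. Those with wide intervals will be reported as inconclusive.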